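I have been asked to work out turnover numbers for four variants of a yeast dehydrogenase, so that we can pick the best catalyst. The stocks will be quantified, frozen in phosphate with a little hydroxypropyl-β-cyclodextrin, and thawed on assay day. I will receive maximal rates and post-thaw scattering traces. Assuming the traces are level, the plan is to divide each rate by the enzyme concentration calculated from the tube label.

The denominator worries me most. The label tells me what went into the freezer, and a level trace cannot tell me what remains dissolved, because aggregates that have finished growing also give a constant signal. Glutamate dehydrogenase in phosphate can be almost entirely lost that way. Our variants may behave differently, but if one lost half its protein as inactive precipitate, I would wrongly call it half as good a catalyst.

I need each thawed stock centrifuged and its supernatant read at 280 nm. With that reading as A and a matched, never-frozen sample as A₀, the precipitated fraction is 1 − A/A₀.

Before we commit the stocks, I will use that fraction to choose the cyclodextrin dose. The series will include zero, submillimolar doses, our planned dose and steps up to 100 mM, since some proteins benefit from very little while a sensitive enzyme can need 75 mM. I will take the lowest dose that prevents precipitation, then compare size and specific activity with unfrozen material, since dissolved enzyme can still be damaged. I will rank the variants using rates and concentrations measured on those verified supernatants.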